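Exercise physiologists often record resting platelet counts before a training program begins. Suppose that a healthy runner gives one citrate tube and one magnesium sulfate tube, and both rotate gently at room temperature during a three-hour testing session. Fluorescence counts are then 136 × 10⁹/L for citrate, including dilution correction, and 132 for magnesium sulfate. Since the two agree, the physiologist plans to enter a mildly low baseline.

Divide each result by 0.70 to approximate its fresh value. Both come to around 190, so the runner is probably normal.

The tubes agree because both lose about 30% to clumping during three hours of rotation. For citrate, that is double the standing loss and exceeds the familiar 10–20% allowance. Magnesium sulfate keeps its count only when left upright and undisturbed.

The correction varies between people and needs checking on local equipment. Label it approximate, retain the measurements, and establish the baseline with fresh EDTA blood, which rotation barely affects.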